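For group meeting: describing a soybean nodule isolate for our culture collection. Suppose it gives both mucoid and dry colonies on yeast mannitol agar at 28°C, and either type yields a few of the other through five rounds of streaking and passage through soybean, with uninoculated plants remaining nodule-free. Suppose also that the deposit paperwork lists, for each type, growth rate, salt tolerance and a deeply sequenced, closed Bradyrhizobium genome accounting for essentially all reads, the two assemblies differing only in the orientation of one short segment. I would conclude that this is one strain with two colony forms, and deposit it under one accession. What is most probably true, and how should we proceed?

Could two organisms be travelling together here? Mucoid colonies make slime, and slime can carry a companion through repeated streaking. Nodules can also house more than one bacterium. So five rounds and a plant passage would not settle purity for me. The clean control plants only argue against stray nodulating bacteria.

Does the sequencing close that gap? I think it does. Each form gives a closed genome that explains essentially all reads at high depth. A partner abundant enough to change colony texture should leave plenty of its own reads. Two different Bradyrhizobium strains should differ at many sites. These assemblies differ only in the direction of one segment.

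What would make each form keep producing the other? A reversible DNA inversion would do it. Bacteria use such switches to turn surface structures on and off. As a colony grows, a few cells flip, and the next streak reveals them. That fits the small minority seen in both directions.

Could crowding or colony age explain the texture instead? Both can affect how much slime builds up. But each form mostly breeds true on fresh plates and has its own segment orientation. That points to an inherited state. Have I shown that the inversion causes it? No, that would take a test such as locking the segment in place. The deposit does not depend on that proof. Nor would differences in growth or salt tolerance trouble me, since surface polysaccharides can affect both.

This is very probably one strain undergoing phase variation. I would deposit it under one accession, as you propose. Describe both colony forms and their switching in the record, with the inversion as the likely cause.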